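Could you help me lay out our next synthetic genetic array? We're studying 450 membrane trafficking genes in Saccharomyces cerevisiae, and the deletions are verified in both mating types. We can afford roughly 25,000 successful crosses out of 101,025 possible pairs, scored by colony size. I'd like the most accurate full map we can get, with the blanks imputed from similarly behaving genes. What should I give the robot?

Pick 57 genes by lottery and cross each against all 449 others. That makes 23,997 distinct pairs, leaving about 1,000 for random test crosses among the unpicked genes.

Spreading your 25% coverage randomly would give two genes only about 450 × 0.25² ≈ 28 mutual partners. This panel doubles that, which probably explains why such layouts can identify similar genes and impute better when half or more of a map is blank.

The benefit isn't consistent across labs, so exclude the test crosses from every imputation step and check how well predictions correlate with them.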